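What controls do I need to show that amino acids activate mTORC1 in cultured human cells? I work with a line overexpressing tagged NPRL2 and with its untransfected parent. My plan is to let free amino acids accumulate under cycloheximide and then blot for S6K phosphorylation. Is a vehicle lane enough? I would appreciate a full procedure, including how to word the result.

A vehicle lane tells you whether the drug did something, but not whether amino acids were responsible. Once translation stops, every short-lived protein goes unreplaced.

NPRL2 is part of GATOR1, an mTORC1 inhibitor. As a strongly overexpressed GFP fusion in HEK293 cells, it can drop clearly after about half an hour of cycloheximide and vanish within a few hours. Don't assume the same for the native protein in your parental line. S6K phosphorylation can rise as the fusion falls, but that evidence is thin and doesn't establish cause. Amino acid buildup or the loss of another inhibitor, such as REDD1, could also explain the rise.

The most useful change is to drop the drug and try direct add-back first.

1. Rinse matched dishes and starve them of amino acids for 50 minutes. Any serum should be dialyzed.
2. Restore amino acids to half for 10 minutes, and give the rest a matching change of starvation medium.
3. Lyse cold with phosphatase inhibitors, and blot phospho-T389 and total S6K.
4. Divide the phospho signal by the total, and compare refed with starved dishes across independent repeats. Adjust the timings if the response is weak.

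If you still need cycloheximide, and your conclusion depends on NPRL2, run this check beforehand.

1. Validate an antibody against endogenous NPRL2 by knockdown or knockout. Commercial antibodies can miss it, which would make the check inconclusive.
2. Compare drug and vehicle at your usual dose and time, blotting endogenous NPRL2, phospho-T389 and total S6K.
3. If phosphorylation rises while NPRL2 falls, treat the loss as a possible confound. If NPRL2 holds steady, other unstable inhibitors remain possible.

In the write-up, call an increase after add-back recovery from amino acid starvation, since it doesn't show a rise above fed levels. Call anything seen only with cycloheximide a response to translation inhibition.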